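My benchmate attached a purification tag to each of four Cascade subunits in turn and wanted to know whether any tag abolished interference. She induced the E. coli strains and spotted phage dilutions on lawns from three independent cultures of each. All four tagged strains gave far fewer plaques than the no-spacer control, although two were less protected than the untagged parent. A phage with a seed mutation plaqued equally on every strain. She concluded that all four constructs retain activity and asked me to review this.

Her conclusion stands. Plaque assays mislead when a variant shows no protection and is declared dead, because weak interference can go unseen. Such a variant would need testing by transformation of pre-induced cells with target, escape and empty plasmids. Here, however, every tagged strain reproducibly reduced plaquing, and the seed-mutant phage shows that the effect is target-specific. There is no negative result to explain. She should divide each titre by the no-spacer titre, report those efficiencies with their uncertainty, and proceed with the constructs. No further assay is needed.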